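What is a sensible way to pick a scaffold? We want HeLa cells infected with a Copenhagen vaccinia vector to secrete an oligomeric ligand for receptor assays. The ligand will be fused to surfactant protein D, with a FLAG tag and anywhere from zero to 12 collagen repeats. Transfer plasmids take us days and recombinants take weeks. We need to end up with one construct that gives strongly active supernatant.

Best answer: Those timings invite you to test in the fast format and commit in the slow one. Whenever the readout combines how much protein is made with how well it works, that shortcut assumes that relative yields survive the change of format. The fast test can't tell you whether they do.

For you, the shortcut is transfecting plasmids into infected cells, and it can flatter collagen. Designs with 12 repeats can come first there, yet express poorly as recombinants and be clearly beaten by a collagen-free fusion with a linker, even with cassette and cells unchanged. This is unexplained and known for just one partner, but building only the winner could cost you your best construct.

Use transfection to shortlist, and let the recombinants decide. Screen several collagen lengths, including none, with and without a flexible linker between coiled coil and ligand. Keep the N-terminal peptide and coiled coil, which support oligomerisation without collagen. Build two or three different active designs in parallel, including the best collagen-free one even if it ranks lower. Infect HeLa cells with sequence-verified, titred stocks, matching multiplicity and harvest time. Confirm that replication matches the empty vector, and keep the design whose supernatant reproducibly reaches a fixed, unsaturated signal at the greatest dilution.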